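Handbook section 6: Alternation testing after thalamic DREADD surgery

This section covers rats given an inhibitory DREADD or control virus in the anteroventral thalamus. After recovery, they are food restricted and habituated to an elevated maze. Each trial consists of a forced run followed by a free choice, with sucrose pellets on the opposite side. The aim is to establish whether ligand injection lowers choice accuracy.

1. Schedule both stationary and rotated testing. Partly inhibited rats may score normally on a stationary maze by recognizing the arms, whose scratches and textures survive cleaning.
2. Use a symmetrical, rotatable cross amid prominent landmarks. Four arms let you keep starting from south, with north blocked.
3. Train about twelve standard eight-trial sessions, then at least four drug-free rotated sessions, so that rotation is familiar at test.
4. On rotated trials, lift the rat out after the sample and turn the maze 90° or 180° either way. This is the essential step, because it makes every cue on the apparatus unreliable.
5. Balance angle, direction, and sample side, with at most two identical values consecutively. Constant half turns would teach rats to revisit the same physical arm.
6. Reblock north and reward the room location opposite the sample, so that place determines success. Keep handling and delay, ideally about 10 seconds, equal across versions.
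7. Counterbalance ligand and vehicle in both groups, and test virus by drug in each version. Calling a deficit rotation-specific also requires the three-way interaction with task.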